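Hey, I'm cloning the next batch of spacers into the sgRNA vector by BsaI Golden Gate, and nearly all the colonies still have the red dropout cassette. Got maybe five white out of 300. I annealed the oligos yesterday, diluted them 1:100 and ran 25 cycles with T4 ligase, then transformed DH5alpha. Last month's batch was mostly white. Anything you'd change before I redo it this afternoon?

I'd use fresh BsaI and fresh ligase buffer, and add a final digestion. That many red colonies means parental vector is surviving, and the transformation itself is fine. These are the likely causes, in order:

1. Cutting is poor, or the dropout is religating. Use about 75 ng vector, 1 µL BsaI-HFv2 and 0.5 µL T4 ligase in 20 µL. Cycle 25 times between 37°C and 16°C, three minutes each, then finish at 60°C for ten minutes.
2. The new oligos have the wrong overhangs. Compare them with last month's order before starting, since repeating the reaction won't fix that.
3. The insert is poorly annealed or at the wrong concentration. Reanneal at 10 µM each with 50 mM NaCl, cooling slowly from 95°C, and use 1 µL of a fresh 1:100 dilution. Phosphorylate if you did last time.

Run one of last month's oligo pairs alongside, and check a 30 minute vector digest with the old BsaI on a gel. Failure to release the dropout points to the enzyme or vector prep, while success with only the old pair points to the new oligos. If it stays red, ligate into gel-purified cut backbone.

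Do pick those five whites today, as they may well be correct and you only need one good clone per spacer.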